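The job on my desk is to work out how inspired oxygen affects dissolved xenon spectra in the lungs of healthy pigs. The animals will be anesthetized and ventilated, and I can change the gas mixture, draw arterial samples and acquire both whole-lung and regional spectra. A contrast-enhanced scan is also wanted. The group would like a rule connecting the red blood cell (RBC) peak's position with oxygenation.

A quick answer borrowed from human blood would have the wrong sign, and one based on saturation would predict a plateau that isn't there. In pigs the RBC shift decreases as oxygen increases, losing about 2 ppm between 40% and 100% while arterial saturation stays essentially full.

For supine animals at 3 T, I can pencil in 209 ppm at an arterial oxygen pressure (PaO₂) around 180 mmHg and 207 ppm around 390. The whole-lung membrane peak should hold near 197 ppm. Oxygen pressure itself might be responsible, but the evidence is limited, and anesthesia time or leftover gadolinium could contribute. That is why I need a return to baseline, with contrast saved for afterward.

1. I'll allow 20 minutes on 40% oxygen, measure PaO₂ and scan.
2. I'll allow another 20 minutes on 100%, then sample and scan at the same lung inflation.
3. I'll go back to 40% and repeat the scan only when a blood gas confirms baseline PaO₂.
4. I'll fit the gas and RBC peaks as Lorentzians and the membrane as a Voigt line, taking starting values from our averaged spectrum.
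5. I'll tabulate gas-referenced shifts together with RBC minus membrane, since reference drift can't alter that difference. Lobes have different shifts, so each region gets compared with itself.

If PaO₂ climbs and the difference stays put, I'll drop my penciled figures and look through the regional maps. If the difference shrinks and stays small after PaO₂ recovers, I'll look into elapsed time or changes in the lungs.

If it shrinks and rebounds, I'll add intermediate oxygen levels in random order to look for curvature, and fit shift against measured PaO₂. I won't promise accurate regional oxygen maps from that arterial fit. The group will get a calibration for our own pigs, with instructions to keep inspired oxygen fixed whenever they are testing something else.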